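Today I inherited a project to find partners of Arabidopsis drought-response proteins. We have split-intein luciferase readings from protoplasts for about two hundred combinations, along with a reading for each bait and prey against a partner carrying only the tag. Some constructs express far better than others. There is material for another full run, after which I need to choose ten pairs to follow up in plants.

Chance encounters between tags produce light, but this background can grow much more slowly than the product of the tag-only readings, B × P. Dividing by that product would then bury my well-expressed binders.

I'll rerun everything alongside dozens of presumed non-binding pairs spanning the same products. Using those alone, I'll fit their signal as log S = α + β·log(B × P), then rank candidates by log S − α − β·log(B × P), highest first. I can't assume this works in protoplasts, so I'll check that held-out negatives score near zero throughout the range.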